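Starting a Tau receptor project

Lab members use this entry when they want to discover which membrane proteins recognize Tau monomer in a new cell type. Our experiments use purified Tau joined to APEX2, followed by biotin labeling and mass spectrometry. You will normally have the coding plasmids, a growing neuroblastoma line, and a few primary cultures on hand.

1. Put APEX2 on Tau's C-terminus. The N-terminus looks attractive because it is far from the heparin-binding repeats, but the enzyme can wipe out cell binding there, probably by blocking another contact region.
2. Purify the N-terminal fusion and free APEX2 too. Support for this default is narrow, so check it with your own construct.
3. Apply all three to the cell line at matching molarities bracketing 200 nM. This spares primary cultures.
4. Incubate without serum for 30 minutes at 4 °C and wash cold. Chilling limits internalization.
5. Blot bound material with the inputs, then subtract free APEX2 at each dose. This exposes unequal inputs and accounts for enzyme stickiness.
6. Advance only a fusion whose corrected signal grows with dose, because a nonbinding probe cannot find receptors. If neither qualifies, assay untagged Tau, since both tags might interfere.
7. Label with biotin-phenol and peroxide, keeping proteins enriched over free enzyme. Proximity does not prove binding, so follow with enzyme-free Tau co-immunoprecipitation, ectodomain binding, and uptake after knockdown.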